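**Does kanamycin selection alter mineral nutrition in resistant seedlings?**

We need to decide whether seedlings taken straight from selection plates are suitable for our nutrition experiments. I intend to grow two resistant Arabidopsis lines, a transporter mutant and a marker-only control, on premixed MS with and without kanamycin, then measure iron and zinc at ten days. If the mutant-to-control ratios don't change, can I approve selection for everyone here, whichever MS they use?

**Best answer:** First see whether your premix's full ingredient list includes any citrate. Citrate decreases iron in ten-day Arabidopsis and can draw out a mutant's zinc deficit, so even your antibiotic-free baseline could be specific to that product.

If it's absent, keep your premix. If it's present or undeclared, mix MS from single salts, supplement portions to 0, 50 and 100 µM citrate, and set the pH to 5.7. Run both lines with and without kanamycin on those and on the premix. Approve selection for the tested media on which kanamycin leaves the metal ratios unchanged.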